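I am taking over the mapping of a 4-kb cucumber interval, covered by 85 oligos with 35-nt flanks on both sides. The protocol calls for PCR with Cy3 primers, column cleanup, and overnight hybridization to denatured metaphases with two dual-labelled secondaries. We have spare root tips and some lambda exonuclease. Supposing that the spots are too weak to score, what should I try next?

I should start with what is bound but unlit. The probe goes in with both strands present, and each has somewhere to land. In any such system the two strands expose different sequences, so a detection scheme that looks complete on paper can reach only half of what is there.

For me, that means flanks A and B plus their two reverse complements, served by just two secondaries. I would be averaging at best three dyes per strand when there is room for five, and could wrongly decide that the interval is too small to see.

The exonuclease can stay in the freezer, since single-stranded probes covering both strands are not clearly brighter than PCR product with all four secondaries. My instinct is that complementary secondaries would mop each other up, but in these preparations four beat two. I will get both flanks and both reverse complements as 33-mers, without the 2 nt next to the insert and with Cy3 at each end. Then I will denature 1 µL of their 10 µM premix with 1 µL of probe in a 20 µL mix, and hybridize overnight at 37°C.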